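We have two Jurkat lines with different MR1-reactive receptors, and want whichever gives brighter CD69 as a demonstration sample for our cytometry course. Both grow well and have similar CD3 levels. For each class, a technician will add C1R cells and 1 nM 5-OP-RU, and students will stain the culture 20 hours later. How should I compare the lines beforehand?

Choosing between two responses after a long interval calls for some thought, because early differences can disappear while the clock runs. Fish-tank bacteria disturbed by antibiotics can resemble controls soon after dosing ends, possibly through water exchange. Your lines may converge as well, since a weaker receptor can catch up in CD69 overnight.

For that to produce a wrong answer, you would have to be using the late signal to infer early sensitivity. You need brightness at the moment the students stain, so any catching up is part of what you want to measure.

Use an ordinary 20-hour coculture under the class conditions, in triplicate with vehicle controls. Exclude the CD20-positive C1R cells and choose the line with the higher CD69 intensity. If they tie, either will do.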